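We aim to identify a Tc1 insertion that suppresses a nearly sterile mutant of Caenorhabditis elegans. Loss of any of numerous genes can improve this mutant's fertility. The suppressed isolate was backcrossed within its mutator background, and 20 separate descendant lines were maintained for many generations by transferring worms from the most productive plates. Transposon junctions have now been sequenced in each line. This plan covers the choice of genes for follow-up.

1. An insertion will qualify if at least 18 lines contain it. Tc1 remains mobile, and every transfer favors fertile worms, so a line that missed the original suppressor may have acquired its own. Insisting on complete sharing would give that line a veto.

2. The threshold assumes independent exceptions in 3% of lines. Under the binomial distribution, the causal insertion survives about 54% of the time with no absences allowed, 88% with one, and 98% with two. We chose the first allowance exceeding 95%. The 3% is a placeholder, to be replaced as additional lines are genotyped.

3. Absences in lines traced to one later common ancestor will count once. All qualifying insertions will advance, whether or not any reaches 20.

4. Lines confirmed negative by PCR will have their suppressors mapped against the original. A separate locus removes the objection to the candidate, whereas the original locus without the insertion weakens it.

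5. Gene assignment will require recombinants that exclude neighboring insertions, and an independent allele that suppresses in a background without active transposition.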